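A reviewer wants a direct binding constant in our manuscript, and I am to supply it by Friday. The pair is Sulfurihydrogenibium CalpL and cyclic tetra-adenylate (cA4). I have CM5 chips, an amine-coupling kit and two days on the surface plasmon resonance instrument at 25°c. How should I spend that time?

Replicating one well-loaded surface would only reproduce a KD about 50-fold too high. Densely coupled CalpL assembles with its neighbours and cleaves cA4, and my 1:1 fit would score product release as unbinding.

So my time goes into varying density. I'll prepare separate surfaces with 1000 nM protein and successive halvings to 31.25 nM, going lower if the cA4 KD is still dropping. Each also gets non-cleavable 2′F-cA4, whose KD stays constant. The revised manuscript will give the low-density cA4 plateau and the analogue's KD side by side.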